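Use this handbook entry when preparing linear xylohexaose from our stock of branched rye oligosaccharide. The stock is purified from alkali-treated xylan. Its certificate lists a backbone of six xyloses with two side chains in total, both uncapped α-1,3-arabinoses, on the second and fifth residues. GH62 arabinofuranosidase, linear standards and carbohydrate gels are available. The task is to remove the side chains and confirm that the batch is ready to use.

1. Read the positions on the certificate. GH62 can stall when arabinose has another arabinose or a glucuronic acid on the very next xylose, which would call for GH51. Here two bare xyloses separate the branches, so the ordinary GH62 digest is suitable.
2. Digest a small portion overnight in the supplier's recommended buffer. Experience with GH62 specificity differs between labs, and this lets you check your lot before committing the stock.
3. Incubate an enzyme-free portion and a known GH62 substrate alongside it. The first marks the starting band, and the second reveals inactive enzyme.
4. Label the samples and run them beside xylohexaose. Judge movement against the enzyme-free lane, because branched molecules do not migrate by sugar count.
5. Accept the digest when the starting band has gone and the oligosaccharide product matches xylohexaose. An intermediate band probably retains one arabinose, so extend the incubation or add fresh enzyme.
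6. Scale up under the same conditions, then remove the enzyme and free arabinose so that neither interferes with later assays.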